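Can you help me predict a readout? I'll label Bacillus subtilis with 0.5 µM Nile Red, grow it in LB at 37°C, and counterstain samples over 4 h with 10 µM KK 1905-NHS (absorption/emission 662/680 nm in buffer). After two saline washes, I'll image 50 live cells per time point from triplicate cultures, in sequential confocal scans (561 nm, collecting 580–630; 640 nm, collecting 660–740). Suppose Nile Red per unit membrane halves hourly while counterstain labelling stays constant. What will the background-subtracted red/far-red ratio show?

Nile Red partitions into membranes, where it absorbs well at 561 nm and emits broadly in the orange and red. The NHS ester attaches covalently to accessible amines on the cell surface, and because you apply it afresh to each sample, it gives a reference that growth has not diluted. With sequential scans, each channel records only what its own laser excites and its own window collects.

The thing to consider is whether either dye, once bound, could contribute to the other's channel and flatten the ratio. Nile Red's emission tail does extend beyond 660 nm, but that window is read only under 640 nm excitation, where membrane-bound Nile Red absorbs very little. The far-red dye may be weakly excited at 561 nm, but with its emission peak at 680 nm it gives essentially nothing at 580–630 nm. It would have to shift by several tens of nanometres to matter, whereas conjugation usually shifts such dyes by roughly a few to ten. Any energy transfer from Nile Red to a constant amount of counterstain would scale the red signal by about the same factor throughout and cancel on normalisation.

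Your background-subtracted red/far-red ratio will therefore halve each hour. Normalised to the starting value, it should read about 1, 0.5, 0.25, 0.125 and 0.06 at 0, 1, 2, 3 and 4 hours, a roughly sixteenfold fall overall. A plot of log2 ratio against time will be a straight line with a slope of −1 per hour.

The absolute starting ratio depends on laser powers and detector gains, so keep those fixed across the series. Average the 50 cells within each culture and use the three cultures for your error bars. Expect somewhat more relative scatter at the last points, as the red signal dims while the far-red outline stays equally bright.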